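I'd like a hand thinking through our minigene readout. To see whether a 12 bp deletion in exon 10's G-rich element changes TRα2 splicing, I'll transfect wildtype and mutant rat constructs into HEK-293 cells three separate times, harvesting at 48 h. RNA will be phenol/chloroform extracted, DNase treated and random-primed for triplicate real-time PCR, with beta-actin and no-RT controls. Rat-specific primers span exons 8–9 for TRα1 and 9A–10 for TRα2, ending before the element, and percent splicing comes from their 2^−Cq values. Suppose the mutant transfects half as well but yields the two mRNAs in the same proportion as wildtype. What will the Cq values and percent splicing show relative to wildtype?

I'll start with what halving transfection does. For the same RNA input, the mutant sample should contain about half as much of each minigene mRNA. With near-doubling per cycle, that delays each by one cycle. Beta-actin comes from all the cells, transfected or not, so it should barely move.

Could the two assays distort the comparison? The TRα2 amplicon ends before the element, so the deletion changes neither its primer sites nor its product, and random priming makes a large effect of downstream G-rich structure on reverse transcription unlikely. Unequal amplification efficiencies could bias the absolute percentage calculated from 2^−Cq, but almost the same bias applies to both constructs. A twofold drop costs 1.00 cycle at 100% efficiency and about 1.08 at 90%, which would move percent splicing by only roughly one percentage point.

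I also consider a fixed background from human transcripts or leftover plasmid, which would count for more in the weaker transfection. It would have to be a sizeable fraction of the minigene signal. Rat-specific primers spanning exons, strong transient expression and DNase treatment make that unlikely, and the no-RT controls check the DNA contribution.

So I expect both the TRα1 and TRα2 Cq values to be about one cycle higher for the mutant, with beta-actin and the Cq difference between the isoforms unchanged. Both 2^−Cq values halve, and that factor cancels in TRα2 divided by the sum of TRα1 and TRα2. Percent splicing will match wildtype, while each transcript normalised to actin will be about half its wildtype level.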